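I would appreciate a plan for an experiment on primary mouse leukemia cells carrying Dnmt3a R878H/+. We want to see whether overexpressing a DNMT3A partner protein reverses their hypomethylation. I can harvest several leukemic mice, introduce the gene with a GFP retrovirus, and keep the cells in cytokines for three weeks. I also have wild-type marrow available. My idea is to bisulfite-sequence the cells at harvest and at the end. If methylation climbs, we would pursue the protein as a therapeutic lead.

A simple harvest-to-endpoint result would credit your protein with any methylation the cells would have gained anyway. Non-leukemic R878H/+ mouse marrow has more methylation at its hypomethylated regions after two weeks of cytokine culture with empty vector alone, which can make an inactive construct look partly effective. Whether leukemia cells do the same over three weeks is unsettled, so measure that baseline within the experiment.

1. Reserve fresh cells from every leukemia, along with fresh wild-type marrow. Use these to define the hypomethylated regions, and fix the list before looking at the cultures.
2. Divide each leukemia among empty GFP vector, the partner protein, and wild-type DNMT3A1. The empty vector is the essential addition, since it shows where methylation ends up without your gene. DNMT3A1 is the positive control.
3. Transduce the arms in parallel, and give them the same medium, cytokines and feeding schedule for all three weeks. A control collected early would miss any later change.
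4. Sort GFP-positive cells from every arm on the same day, bisulfite-sequence them, and score your fixed regions.
5. Calculate empty vector minus fresh leukemia. This is the background change in your system, which the control exposes but does not prevent.
6. Calculate partner protein minus empty vector for each leukemia. This is the gain you can attribute to the construct. It reflects restored methylation provided the protein does not change which cells prevail in culture.
7. Use the gap between empty vector and wild type in the first cultures to set your final number of mice, because any background gain leaves less room to see a real effect.

Start with all three arms, and pursue the protein only if it consistently exceeds its matched day-21 empty-vector control.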